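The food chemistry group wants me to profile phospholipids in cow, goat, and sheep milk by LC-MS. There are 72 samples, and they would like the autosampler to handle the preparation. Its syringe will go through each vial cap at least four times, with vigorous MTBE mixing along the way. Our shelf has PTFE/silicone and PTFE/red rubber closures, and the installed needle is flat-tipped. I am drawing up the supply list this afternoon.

My instinct is to pick the silicone closures, since they reseal and MTBE is volatile. But their PTFE skin will not survive four punctures intact, and I have to assume the solvent will reach every layer. I would be extracting silicone along with milk fat, producing polysiloxane peaks that could suppress minor phospholipids and steal their fragmentation scans.

Red rubber is only a partial fix. I would expect about ten times less polysiloxane with it, against a hundred times less or better with plain PTFE discs. Plain discs go at the top of my list.

That choice means the flat tip has to go, because it can punch bits out of the discs. I will order a conical needle with a side opening, style 5.

I can live without resealing if I spike labeled standards beforehand, cool the rack to 4°C, and keep batches short. Weighing pierced vials before and after the longest delay will show me the evaporation.

Those reduction factors may not hold for our supplier, so I will run water through the whole routine under each closure and look for the 74.019 Da ladder.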